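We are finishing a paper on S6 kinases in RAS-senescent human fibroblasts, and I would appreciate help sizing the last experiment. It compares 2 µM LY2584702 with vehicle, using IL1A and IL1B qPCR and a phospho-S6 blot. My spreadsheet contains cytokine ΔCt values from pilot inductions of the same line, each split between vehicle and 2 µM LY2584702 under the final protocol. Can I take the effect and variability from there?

The standard practice is to power on an earlier effect, and its weakness is that the effect may belong to a different intervention. S6K knockdown and mTOR inhibition both overstate what LY2584702 does to these transcripts, even when phospho-S6 is suppressed. Your spreadsheet measures the compound itself against the same cytokines, so that problem is absent and you can proceed.

Subtract vehicle ΔCt from drug ΔCt within every pilot induction. Call the average δ and the standard deviation s, keeping the genes separate. Then 9.5(s/δ)² + 3, rounded up, is the approximate number of pairs for 80% power at a two-sided threshold of 0.025 per gene. Use the higher count. As with any pilot, the estimates are imprecise, so leave some margin. If the count exceeds your capacity, design the run to put an upper confidence limit on the reduction.

Keep the protocol unchanged, carry Torin1 and S6K1/2 knockdown as positive controls, and check phospho-S6, phospho-4EBP1 and arrest. Analyze the fresh inductions with paired t tests.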